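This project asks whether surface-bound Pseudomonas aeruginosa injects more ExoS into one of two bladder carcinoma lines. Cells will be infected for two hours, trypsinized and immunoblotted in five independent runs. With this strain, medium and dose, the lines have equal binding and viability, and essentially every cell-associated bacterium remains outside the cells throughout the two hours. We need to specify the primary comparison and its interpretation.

The primary outcome will be ExoS band intensity, corrected for background and divided by a host loading control. Exposures must lie in the linear range. Each run will include uninfected cells and a control showing that trypsin digests exposed ExoS. We will calculate one between-line ratio per run and report the geometric mean with a confidence interval.

The interpretation depends on where the bacteria are. When cells internalize them, lines with similar binding can differ several-fold in both uptake and protected ExoS, as one related pair of rat mammary carcinoma lines does. The blot cannot then establish a difference in surface injection, and internal counts must be reported beside it.

In this design, internal bacteria are essentially absent from both lines for the whole infection. There is no internal population to offer another source of effector, and binding and viability also match. No further uptake measurement is needed. We will interpret a reproducibly stronger band as greater ExoS injection from the surface.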